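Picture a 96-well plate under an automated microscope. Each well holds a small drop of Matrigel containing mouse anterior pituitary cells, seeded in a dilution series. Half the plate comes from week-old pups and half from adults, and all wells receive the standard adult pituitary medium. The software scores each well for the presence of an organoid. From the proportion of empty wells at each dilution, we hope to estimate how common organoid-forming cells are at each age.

A founder cell gets counted only if its medium lets it grow. The adult recipe, with its many factors, suppresses neonatal founders, so wells stay empty and your two estimates move misleadingly close together. Better imaging cannot recover them.

Run every dilution series in two media: the full recipe, and supplemented base with just RSPO1, EGF, a p38 inhibitor and cholera toxin. Let the simpler one carry your age comparison. Expect many more neonatal founders and about as many adult ones, but confirm both on your own plates, because the evidence is still slim.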